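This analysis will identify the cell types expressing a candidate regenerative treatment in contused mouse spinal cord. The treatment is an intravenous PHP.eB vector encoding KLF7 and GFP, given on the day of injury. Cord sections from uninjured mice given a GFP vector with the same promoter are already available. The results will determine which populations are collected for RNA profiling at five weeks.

Conventional practice would read the target populations from the existing sections, but injury and cargo can each shift expression substantially despite an identical capsid and promoter. Support for this comes from limited work in brain, so we will check it directly in cord. Our primary counts will come from contused mice receiving KLF7-GFP at the intended dose, route and time. Contused and uninjured GFP-only mice will serve as comparators. We will report each cell type's labeled density and share on days 3, 7 and 35, and choose populations from the KLF7 group.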